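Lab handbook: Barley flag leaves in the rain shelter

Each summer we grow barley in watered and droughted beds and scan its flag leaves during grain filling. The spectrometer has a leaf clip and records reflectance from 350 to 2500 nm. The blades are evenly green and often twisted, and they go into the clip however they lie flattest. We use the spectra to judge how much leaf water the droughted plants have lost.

A cereal leaf's faces can look alike yet reflect differently. In durum wheat flag leaves, the underside reflects more near-infrared light and less around 1600 nm. It therefore looks wetter on (R860 − R1600)/(R860 + R1600), where R is reflectance, although the strong water bands near 1400 and 1900 nm favor the top. Structure or dry matter is probably responsible. These directions need checking in barley.

1. Scan and label both faces of the same leaves in every bed, because mixed faces can mimic or hide drought.
2. Plot mean lower-minus-upper reflectance against wavelength, because each index inherits the bias of its bands.
3. Test every index for face, watering and their interaction, pairing scans by leaf. The gap can change with watering, so a constant correction is unsafe.
4. Keep 1600 nm indices to one face, where they remain useful. Alternatively, fit the PROSPECT leaf model for equivalent water thickness, which appears unaffected by face in durum, and test it likewise.
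5. Check a subset against (fresh mass − dry mass)/area, because agreement between faces does not prove accuracy.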